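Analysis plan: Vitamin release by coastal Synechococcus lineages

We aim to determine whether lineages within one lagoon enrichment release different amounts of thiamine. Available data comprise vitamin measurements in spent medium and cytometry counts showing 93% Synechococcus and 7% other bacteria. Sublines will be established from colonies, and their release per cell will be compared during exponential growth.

These measurements arise from cyanobacteria and companions that can make or consume thiamine. Companions often support growth and persist in pour-plate colonies, probably by swimming.

We will therefore spot roughly one cyanobacterium per drop onto 0.2 µm filters freshly laid over soft agar containing live helper bacteria. Spots will be dried completely to immobilize contaminants, while the helpers' chemical support crosses the membrane. Mean colony counts matching concentration times drop volume will support clonality, and large shortfalls will be flagged. Only sublines passing broth and DNA-stain purity checks will enter the comparison.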